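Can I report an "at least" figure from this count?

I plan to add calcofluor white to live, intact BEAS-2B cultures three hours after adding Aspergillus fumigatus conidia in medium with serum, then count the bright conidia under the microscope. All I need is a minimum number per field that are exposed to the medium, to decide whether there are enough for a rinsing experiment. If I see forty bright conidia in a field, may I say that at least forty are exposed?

Yes, you may. The trouble with calcofluor in this coculture comes when people treat dim conidia as internalized. Most conidia on BEAS-2B cells in serum score as negative against cell-free flow gates while still outside, so that interpretation exaggerates uptake.

You are asking only for a minimum, and drawing it only from bright conidia. With the cells alive and intact, those conidia were reached by dye in the medium. Any faint external ones that you miss would raise the true total, leaving your statement correct. Count the bright ones and write "at least forty."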